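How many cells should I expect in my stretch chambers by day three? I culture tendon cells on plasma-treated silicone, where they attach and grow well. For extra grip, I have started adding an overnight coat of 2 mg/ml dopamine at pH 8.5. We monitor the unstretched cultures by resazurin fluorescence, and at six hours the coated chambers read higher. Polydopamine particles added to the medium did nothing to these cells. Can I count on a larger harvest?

Plan for a smaller harvest, and measure the shortfall before you commit to the stretching schedule. Your silicone already supports growth, and on such surfaces a substantial polydopamine layer can strengthen attachment while slowing division. The signal typically leads for about 12 hours, then trails over 24–72 hours. Cells keep multiplying with similar activity per cell, but fewer accumulate. Your particle test cannot exclude this, because it depends on contact with the coating.

The evidence comes mainly from one laboratory, with the detailed division work in marrow stem cells, and reports elsewhere are mixed. Check your tendon cells as follows.

1. Compare plasma-treated chambers with and without polydopamine. Keep any collagen-grafted version separate, since grafted collagen can raise the signal. Serum in the medium does not substitute for it.
2. Include a more dilute and a shorter coating, which may have no detectable effect.
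3. Seed sparsely, at no more than about 12,000 cells per square centimeter. Read at 6, 24, 48 and 72 hours, and divide each blank-corrected value by its time-matched control. This is the key step, because it reveals the crossover.
4. Estimate cell numbers from DNA and divide fluorescence by number. A lower total with the same ratio means fewer cells.
5. Confirm slower division with EdU. During exponential growth, doubling time is elapsed time × ln 2 / ln(final count / initial count).
6. Assess grip separately by finding the fraction retained on matching samples after inverted centrifugation at 900 g for 10–15 minutes.
7. Incubate resazurin and its product, resorufin, on cell-free coatings to detect interference. Retain your particle control and repeat the comparison with an ATP assay.

Base your harvest estimate on the 72-hour counts. A lower reading on that day would not by itself show toxicity.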